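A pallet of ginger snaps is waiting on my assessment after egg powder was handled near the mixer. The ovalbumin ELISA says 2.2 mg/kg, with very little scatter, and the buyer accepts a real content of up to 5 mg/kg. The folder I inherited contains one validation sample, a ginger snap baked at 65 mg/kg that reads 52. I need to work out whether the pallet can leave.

The tempting sum is 2.2/0.8, about 2.8 mg/kg. However, that assumes traces are recovered as well as 65 mg/kg is. In cookies, trace recovery can be nearer 35–40% without any extra scatter, which would put us around 6. My break-even recovery is 2.2/5, or 44%, so the pallet stays.

Those percentages are thinly supported, and I need figures for our own kit and recipe. I will dose dough from a dilute egg premix, aiming for zero, 2.5, 5, 10 and 25 mg/kg, then bake it and divide ovalbumin added by final weight to get the true levels. Each gets several extractions in the same run as the pallet sample.

If recovery changes across them, I will interpolate: content = c1 + (y − y1)(c2 − c1)/(y2 − y1), with y my reading and (c1, y1) and (c2, y2) the true contents and readings on either side. I won't extrapolate downwards. A fresh 5 mg/kg preparation will check the curve, and the pallet must undercut its reading by more than the measurement uncertainty.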